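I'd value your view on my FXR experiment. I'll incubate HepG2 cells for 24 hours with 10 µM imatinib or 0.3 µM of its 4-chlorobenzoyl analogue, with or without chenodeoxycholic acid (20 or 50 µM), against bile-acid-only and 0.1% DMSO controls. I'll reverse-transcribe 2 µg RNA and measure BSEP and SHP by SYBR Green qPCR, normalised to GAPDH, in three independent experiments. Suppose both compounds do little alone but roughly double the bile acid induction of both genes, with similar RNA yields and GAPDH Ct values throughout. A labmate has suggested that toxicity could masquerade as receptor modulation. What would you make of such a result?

Let's ask what toxicity would have to do to draw this pattern. Your labmate's idea is reasonable, since chenodeoxycholic acid and imatinib can each stress liver cells, and a combination might hurt where neither does alone. But 20 to 50 µM bile acid is generally tolerated by HepG2 cells for a day, and substantial cell loss should reduce total RNA yield, which we don't see.

Could the denominator be fooling us? To double both targets artificially, GAPDH would have to halve, appearing about one cycle later at equal RNA input. Its Ct is steady. Loading 2 µg each time would conceal cell loss, but the yields cover that separately. We are left with sublethal stress, which would have to raise two FXR targets similarly, mainly when agonist is present, with both compounds at doses roughly thirtyfold apart. SHP does respond to other pathways, but BSEP is strongly FXR-dependent, and injury more often suppresses such differentiated liver functions. That makes stress a poor explanation.

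The other question is how close to the receptor we can place the effect. Greater intracellular bile acid exposure, or altered phosphorylation of FXR or a coactivator, could plausibly give a twofold gain. Those would still be real increases in FXR signalling, so they limit our claim about mechanism without undermining the observation.

We should read this as both compounds potentiating bile acid-driven FXR target expression, with little agonism alone and with the analogue effective at a much lower concentration. Toxicity is unlikely to account for it. The pattern fits positive allosteric modulation, although to claim that specifically we would want a cell-free test, such as coactivator recruitment to purified FXR across a bile acid titration, with and without each compound.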